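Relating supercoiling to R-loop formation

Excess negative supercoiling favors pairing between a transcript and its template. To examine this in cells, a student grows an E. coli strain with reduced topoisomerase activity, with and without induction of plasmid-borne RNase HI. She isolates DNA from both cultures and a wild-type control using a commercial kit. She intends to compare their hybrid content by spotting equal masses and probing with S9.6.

Digest every sample with RNase III, both with and without RNase H, and compare cultures by the difference:

Hybrid signal = signal after RNase III − signal after both enzymes.

The last term should approach zero; otherwise, extend the digestion. This treatment is necessary because S9.6 also detects double-stranded RNA, which a kit's RNase A can spare. Such RNA can accumulate in the mutant and diminish when RNase HI is induced, just as hybrids do. Fading upon induction therefore becomes useful evidence only once the digests have established what is being measured.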